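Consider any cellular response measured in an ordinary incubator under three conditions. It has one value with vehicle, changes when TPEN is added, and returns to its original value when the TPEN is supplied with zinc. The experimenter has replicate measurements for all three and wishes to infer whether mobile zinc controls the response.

Empty TPEN binds zinc, but also drains tightly held Cu(I), because oxygen traps the captured copper as Cu(II). Zinc-filled TPEN does neither. Zinc dependence and copper dependence therefore predict the same three values.

Separating them requires removing just one metal. Alongside vehicle and TPEN, run nontoxic doses of PSP-2, a permeant Cu(I)-selective chelator, and PSP-2 preloaded with equimolar Cu(I). Copper dependence predicts that only the unloaded form mimics TPEN. If neither does, despite verified copper depletion, zinc gains support, with manganese and iron still unexcluded.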